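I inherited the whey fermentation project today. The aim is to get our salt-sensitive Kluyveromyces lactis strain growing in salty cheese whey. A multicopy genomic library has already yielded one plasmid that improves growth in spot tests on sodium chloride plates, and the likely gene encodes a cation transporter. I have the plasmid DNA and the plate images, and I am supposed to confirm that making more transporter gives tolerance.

The natural first move is to add a C-terminal tag, repeat the spots and run a blot. But if the library fragment stops within the transporter gene, the vector supplies a new tail, and a tag could disturb that end similarly. Both might rescue while normal transporter does nothing.

I will therefore sequence both junctions and translate any run-on frame to its stop. Then I will put the complete untagged gene, with its promoter and 3′ UTR, into that vector. Only if it matches the original on shared salt plates, with empty vector failing, will I credit extra transporter.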